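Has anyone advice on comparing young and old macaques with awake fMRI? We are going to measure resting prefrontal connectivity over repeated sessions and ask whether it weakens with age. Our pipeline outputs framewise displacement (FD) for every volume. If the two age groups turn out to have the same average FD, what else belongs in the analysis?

Examine the pattern of movement too. In young adult people, size explains only about half the variance across FD features, with spikiness, frequency content and autocorrelation contributing separately. That structure may differ in monkeys, and its influence on connectivity is uncertain.

As a starting point, summarize every trace by its mean, spread, skewness, peak, wavelet band variances and Hurst estimates. Average by animal, standardize, and run principal component analysis, checking whether about five components suffice and your sample can support them. Compare ages on the scores, then present the age effect both before and after adding them to mean FD.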